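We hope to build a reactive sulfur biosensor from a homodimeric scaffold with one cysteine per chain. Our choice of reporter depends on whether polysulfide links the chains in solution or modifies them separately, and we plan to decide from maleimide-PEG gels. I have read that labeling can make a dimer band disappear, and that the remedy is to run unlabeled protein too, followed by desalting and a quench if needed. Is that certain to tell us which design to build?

No. The extra lane will show whether labeling hides a dimer band, but the follow-up steps may or may not establish what was in solution.

In single-cysteine SoxR variants, polysulfide-treated protein runs partly or completely as a dimer, and the same material runs as a DTT-reversible PEGylated monomer after labeling. Either lane could be the faithful one. Candidate explanations include a sulfur bridge broken during labeling, persulfides capped before they can couple on the way to the gel, and a disulfide opened by remaining polysulfide and then trapped.

To check your scaffold, mix 22 µM protein with 0.5 mM polysulfide in 150 mM NaCl and 100 mM Tris-HCl at pH 8.0. Prepare one aliquot without label, one with 5 mM 10 kDa maleimide-PEG, and one with label and then 1 mM DTT. Incubate for 15 minutes at 30 °C per addition, and let DTT exceed the label concentration if the shift lingers. Run them unboiled under non-reducing conditions.

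If the first aliquot is monomeric, separate persulfides are a reasonable reading. If it has a dimer that the second lacks, repeat with desalted protein, and stop an additional PEG-free aliquot with N-ethylmaleimide in the loading buffer. When the dimer holds through both and still disappears with PEG labeling, take the unlabeled lane as a working estimate of linkage. When the quench removes it, do not assume it existed in solution without acid-quenched intact LC-MS evidence.

Also collect intact masses with and without 5 mM iodoacetamide. A trapped persulfide gains 89 Da, comprising 32 for sulfur and 57 for alkylation. That confirms sulfur uptake, though it does not identify a bond between chains.

Prototype the separate-chain design if the unlabeled protein is monomeric, or the linkage design if the dimer passes those checks. Otherwise, record an adduct that could come from a persulfide or a fragile bridge, and commit to neither reporter yet.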